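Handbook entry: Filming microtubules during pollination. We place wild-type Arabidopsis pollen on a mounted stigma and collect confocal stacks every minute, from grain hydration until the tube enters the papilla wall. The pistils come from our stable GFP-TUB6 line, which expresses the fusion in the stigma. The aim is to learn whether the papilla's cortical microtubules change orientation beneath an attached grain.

The microtubules being filmed belong to the papilla, a somatic cell, where tagged tubulin normally works. Trouble arises inside Arabidopsis pollen grains, where tubulin fusions stay largely diffuse and a LAT52-driven, N-terminally tagged MAP4 microtubule-binding domain is the better label. Here the pollen is only the stimulus, so use GFP-TUB6 as usual.

1. Image unpollinated papillae first and confirm that filaments are distinct. Marker results are mixed between labs, so check your own stock.
2. Choose moderately fluorescent plants with normally shaped papillae, because excess tagged tubulin can disturb cell growth.
3. Record a baseline stack, so that each cell has its own starting orientation for comparison.
4. Add one grain and locate it in transmitted light, since it carries no marker.
5. Collect the series at low laser power, because bleaching can resemble microtubule loss.
6. Film an unpollinated papilla with identical settings to reveal changes caused by mounting or illumination.
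7. Measure filament angles at the contact site and farther away, to separate local responses from changes across the cell.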